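Many measurements carry an unstated condition, and whatever fails to meet it is recorded as absent.

Microbiologists, for instance, often detect extra copies of a bacterial gene through a fluorescent marker placed beside it. This works only if the marker is copied too. Since it gives the cell no advantage, duplications that omit it still prosper, and they go uncounted.

Cell biologists meet a similar difficulty when staining patients' cells for the copper pump ATP7A. The protein shows up mainly when gathered in one compartment, the Golgi. A variant spread thinly through the cell can be declared degraded while present in normal amounts. Both methods need the thing to exist and also to be arranged in a particular way.

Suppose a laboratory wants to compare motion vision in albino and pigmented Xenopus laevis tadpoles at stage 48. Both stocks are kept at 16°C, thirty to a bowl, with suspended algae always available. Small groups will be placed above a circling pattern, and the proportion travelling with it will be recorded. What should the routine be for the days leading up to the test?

The unstated condition here is that the tadpole is moving. A sighted animal at rest is as invisible to this assay as an unmarked duplication or a scattered protein. What makes tadpoles rest has to be learned from those who keep them, and their experience points to a full gut. Constant food would probably depress both scores, and could create a false difference if one stock were quieted more.

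The gene and the protein can be measured by more direct methods. For the tadpoles, the simpler course is to get the condition met. Move both stocks into clean, food-free medium 24 hours before testing, and give nothing until the test ends. The best length of fast is unknown, so check in a pilot that most animals of each stock swim and remain healthy. If following is still low, count the motionless animals and look for leftover algae before blaming their eyes.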